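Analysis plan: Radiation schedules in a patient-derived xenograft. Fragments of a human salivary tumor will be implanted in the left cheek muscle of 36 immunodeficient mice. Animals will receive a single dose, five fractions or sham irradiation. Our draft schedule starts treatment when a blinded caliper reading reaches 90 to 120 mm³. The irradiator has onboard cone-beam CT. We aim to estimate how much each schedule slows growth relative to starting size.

A caliper reading at this site arises from everything between the jaws, including skin, muscle and any graft. A mouse with almost no tumor can therefore meet the draft window, however well the reader is blinded. Entry and growth will instead be determined by CT.

Software will straighten each head using teeth and bone, register it to its mirror image and subtract the healthy side. It will filter and sum the excess thickness, correcting for voxel sizes altered by warping. We will inspect overlays and confirm that tumors remain one-sided.

Evidence for this approach is narrow, and its absolute accuracy is unverified. We will therefore scan tumor-free cheeks to establish a detection floor and rescan repositioned mice to estimate error. The entry size will be chosen afresh, well above both, even if treatment starts later.

Mice will be randomized within blocks of imaged volume. The outcome will be final CT volume divided by baseline CT volume. If scanning proves unavailable, we will randomize on a fixed day and compare later absolute volumes without ratios.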